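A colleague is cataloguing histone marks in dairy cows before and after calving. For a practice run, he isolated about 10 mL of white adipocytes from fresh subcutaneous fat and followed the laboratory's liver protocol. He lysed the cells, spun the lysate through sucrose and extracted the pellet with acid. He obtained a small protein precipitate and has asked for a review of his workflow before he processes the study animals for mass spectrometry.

The main change I recommend is to drop the nuclear preparation. Liver cells have abundant cytoplasmic protein, which justifies it. White adipocytes have very little, and collecting their nuclei tends to give low, erratic recovery. Acidifying them whole may double or triple his protein yield while still producing an extract that is mostly histone.

He should cover the drained cells with 0.33 M sulfuric acid, provisionally 10 mL, and Dounce them five times without delay. A 10-minute spin at 250 × g brings the oil to the top for removal. Everything beneath it, including the pellet, should be resuspended and rotated in a fresh tube at 4°C for 2 hours. After 60 minutes at 100,000 × g and 4°C, the supernatant is ready for precipitation with 25% trichloroacetic acid.

Support for this comes from limited work on human cells, so he should split one bovine sample between the two workflows. Immunoblots for H3 and H2B against whole cells, loaded by cell equivalents, will show what each recovers. If his catalogue needs purer histones, he can add chromatography after extraction.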